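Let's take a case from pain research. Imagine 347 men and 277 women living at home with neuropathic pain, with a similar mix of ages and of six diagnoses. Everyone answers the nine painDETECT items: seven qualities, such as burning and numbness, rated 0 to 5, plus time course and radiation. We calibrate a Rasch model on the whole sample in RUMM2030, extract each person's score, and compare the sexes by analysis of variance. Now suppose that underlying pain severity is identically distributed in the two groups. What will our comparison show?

I start with what the scores depend on. With one Rasch calibration and complete responses, each person's estimate follows from their total score. If severity is identically distributed and the items behave alike in both sexes, the estimates will share a distribution too. Unequal group sizes won't change that, and a poorly fitting item such as time course would blur both groups equally.

But might men and women with equally severe pain answer some items differently? Pooled calibration would then turn a reporting difference into apparent severity. With 347 and 277 people, the standard error of the difference is about 0.08 standard deviations, so significance needs a gap near 0.16. As a rough estimate, a sizeable half-logit bias in one item would move the overall score by 0.06 logits, under half that gap if scores have a spread near one logit. I would need a very large bias, or several items leaning the same way, to expect a significant result. Nothing here suggests that, particularly with similar ages and diagnoses, and RUMM2030's differential item functioning analysis can check it.

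So I expect nearly equal mean scores and no significant sex effect, apart from the usual 5% chance of a false positive.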